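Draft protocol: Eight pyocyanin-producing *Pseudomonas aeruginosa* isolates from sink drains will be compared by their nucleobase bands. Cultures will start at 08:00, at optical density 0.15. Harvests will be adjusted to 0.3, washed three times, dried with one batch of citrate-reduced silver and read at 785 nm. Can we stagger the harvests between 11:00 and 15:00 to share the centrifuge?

Colloid variation is the familiar objection, and a single batch answers it. However, samples of different ages will be damaged after cleaning. That probably exposes their internal stores, which can change quickly and independently of the medium.

Your queue spans 3 to 7 hours of growth, so later isolates could show pigment where earlier ones show nucleobases. You would mistake queue position for a difference between isolates.

Drying seems to release pyocyanin despite washing. It can dominate near 6 hours while being negligible at 3 and 24, however blue-green the older broth looks. Isolates differ, so establish the timing before scheduling:

1. Sample every isolate at roughly 3, 6 and 24 hours, at matched density.
2. Compare whole spectra with pyocyanin and nucleobase standards on your colloid.
3. Repeat in triplicate on three days, and choose a stage that reliably shows nucleobases in all eight.
4. Stagger the inoculations so that each culture reaches the centrifuge at that stage.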